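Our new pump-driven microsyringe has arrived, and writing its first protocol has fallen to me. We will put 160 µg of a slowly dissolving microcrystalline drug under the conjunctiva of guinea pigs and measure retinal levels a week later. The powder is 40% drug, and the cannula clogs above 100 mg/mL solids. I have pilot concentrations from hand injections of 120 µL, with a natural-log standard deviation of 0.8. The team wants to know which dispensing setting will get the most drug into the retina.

My instinct is to cover as much sclera as possible, but that counts only absorption. A wider deposit also meets more conjunctival vessels and lymphatics, which may remove drug sooner. At equal dose, a small, concentrated injection can leave several times more in the retina, whatever pushes the plunger.

First I need the minimum volume, which is dose/(loading × maximum solids). That gives 0.16 mg/(0.4 × 100 mg/mL), or 4 µL. I'll assay what exits the cannula, because settling and dead space could spoil so small a dose, and go higher only if delivery is erratic.

Next comes placement. I'll inject posteriorly, reserving anterior sites for corneal targets, and note any reflux.

My comparator will be 120 µL through the same pump. Both groups get identical masses of drug and excipients, so only the saline differs.

For volumes 20- to 100-fold apart, I can provisionally expect a 3- to 20-fold advantage for the smaller. Group size for 80% power at two-sided 5% significance is about 1 + 16(s/ln R)², where s is the log standard deviation and R the fold difference. With s = 0.8 and a cautious R = 3, I need ten animals per group.

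The assay must quantify the low levels expected after 120 µL, along with active metabolites. Larger eyes later on would probably demand more sensitivity. If our drug binds melanin, I'll use pigmented animals and dissect retina away from choroid and pigment epithelium, which can hold tenfold higher concentrations.

Finally, I'll add early and late harvests and measure drug left at the injection site. An immediate shortfall would point to reflux or underdosing, and a steeper decline to faster clearance.

The evidence is sparse and establishes no mechanism, scaling law or best volume. I won't assume it extends to solutions, early peaks, polymer-controlled release or other routes.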